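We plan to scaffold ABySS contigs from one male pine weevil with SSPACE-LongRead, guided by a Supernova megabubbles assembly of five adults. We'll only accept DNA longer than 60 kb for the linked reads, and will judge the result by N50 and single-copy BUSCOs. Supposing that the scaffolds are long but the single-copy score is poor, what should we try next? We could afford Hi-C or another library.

Sheared DNA would be most people's first suspect, but your size requirement covers that.

I'd look at the guide, which offers more than one version of many regions. A joining step can carry those versions forward as though they came from different places. Genes then leave the single-copy category by being present too often.

Your megabubbles file includes both phased haplotypes, and five donors probably aggravate matters. Expect many or most complete BUSCOs to be falsely duplicated. Reading that score as incompleteness could waste your money, and further scaffolding can lower genome-mode duplication while the annotation stays heavily duplicated.

Run BUSCO on both inputs and the output to see where the copies enter, as a redundant guide can spoil perfectly clean contigs. Then spend the money on a library from one adult, or better, start that way. Nobody should count on re-exporting the pool, which is untested. Export as pseudohap2 and keep one pseudo-haplotype. Screen it for lingering allelic copies using BUSCO duplication, half-depth regions and length relative to that adult's k-mer estimate. If they are present, run Purge Haplotigs, screen again, and scaffold afresh from the original contigs.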